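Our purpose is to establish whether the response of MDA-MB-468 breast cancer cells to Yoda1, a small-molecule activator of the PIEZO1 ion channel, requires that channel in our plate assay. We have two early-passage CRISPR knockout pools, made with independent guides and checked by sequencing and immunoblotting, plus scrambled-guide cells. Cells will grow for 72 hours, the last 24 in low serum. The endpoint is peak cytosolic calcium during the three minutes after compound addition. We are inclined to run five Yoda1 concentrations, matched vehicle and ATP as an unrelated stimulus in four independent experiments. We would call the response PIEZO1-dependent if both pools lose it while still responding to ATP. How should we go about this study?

The conclusion rests on the knockout pools losing their response, so I first wonder how much PIEZO1 they might retain. Pools usually contain some unedited cells and in-frame alleles. A plate reader averages across the well, so if one cell in ten remained responsive, I would expect roughly a tenth of the control signal. Could those cells recruit their neighbors by releasing ATP? Possibly nearby, but that ATP is diluted into the medium and degraded. Sequencing and immunoblotting already guard against a large surviving population, and a small remnant would still leave an obvious loss. It could not manufacture false dependence.

Might Yoda1 raise the signal by another route? It is poorly soluble at tens of micromolar, where precipitation or unrelated effects become plausible. But anything independent of PIEZO1 should also appear in the knockouts, which is exactly what the experiment tests. Five concentrations would distinguish an oddity at the top dose from the main response, and matched vehicle covers both solvent and the mechanical disturbance of addition.

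Could the edited cells simply be poor at producing calcium signals? Two independent guides are unlikely to share an off-target lesion, and early-passage pools limit clonal quirks and drift. ATP mainly releases stored calcium, whereas PIEZO1 admits it from outside, so the control does not test an identical route. Still, it establishes that the cells are alive and the readout works, while the scrambled cells responding to Yoda1 establish that the buffer supports influx. Low serum applies to every group, so it offers no separate explanation for selective loss.

Is three minutes long enough? Yoda1 acts within seconds to tens of seconds, so the window should capture the response, and four independent experiments should resolve a large reduction. The claim is also confined to this assay.

I am confident the design answers the question. Go ahead as planned, and call the response PIEZO1-dependent if both pools lose it while retaining their response to ATP.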